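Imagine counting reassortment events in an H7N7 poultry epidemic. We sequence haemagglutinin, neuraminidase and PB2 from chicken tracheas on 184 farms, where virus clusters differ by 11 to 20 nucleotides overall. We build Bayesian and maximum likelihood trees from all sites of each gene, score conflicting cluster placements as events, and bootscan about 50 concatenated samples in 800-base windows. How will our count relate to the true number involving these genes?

We can detect reassortment only when the parents differ enough to leave conflicting histories, so exchanges between nearly identical viruses will mostly be invisible. That tempts us to call our count a minimum, but this requires every conflict we score to be real.

Could a repeated mutation create one? Spread over three genes, 11 to 20 differences give roughly four to seven per gene, and some branches will rest on only one or two. Meanwhile, the virus is replicating in enormous numbers of chickens under similar selection, so the same advantageous change, particularly in haemagglutinin, can readily arise twice. One such site could join unrelated lineages in that gene's tree while the other genes keep them apart. Agreement between Bayesian and maximum likelihood trees would not protect us, since both read the same site. Nor would bootscanning, with only about two or three differences between clusters in each window.

We should therefore list the substitutions behind each conflict and rebuild the trees without recurrent or apparently selected codons. A true exchange should carry the donor segment's whole set of markers, including synonymous ones, whereas a conflict that vanishes with one codon remains unproven.

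Our raw count may thus overstate reassortment between clusters while missing it within them. We cannot treat it as the true number or even a lower bound, and only events supported by several sites give us a defensible minimum.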